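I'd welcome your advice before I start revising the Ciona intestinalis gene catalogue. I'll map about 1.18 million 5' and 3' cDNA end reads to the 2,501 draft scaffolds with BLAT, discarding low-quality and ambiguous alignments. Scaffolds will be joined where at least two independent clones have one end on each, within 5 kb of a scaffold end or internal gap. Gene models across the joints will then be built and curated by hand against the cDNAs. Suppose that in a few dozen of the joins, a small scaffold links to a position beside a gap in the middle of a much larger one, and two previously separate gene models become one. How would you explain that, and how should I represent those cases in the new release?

A draft scaffold consists of contigs separated by unsequenced or unplaced stretches. Sequence belonging in one of those gaps can be assembled separately as a small scaffold. A gene running into the gap is then predicted in two pieces, which cDNA end pairs reconnect.

One alternative is that the small scaffold represents the other haplotype, a real possibility in an animal as polymorphic as Ciona. It would then tend to duplicate sequence flanking the gap, whereas a missing piece supplies complementary exons. Discarding ambiguous alignments removes much of this risk, and curation should expose the remainder. Another is that chimeric clones or unprocessed operon transcripts link separate genes. Two independent chimeras are very unlikely to connect the same loci, and an operon would still indicate physical proximity, with its separate reading frames evident on inspection. Neither should explain more than occasional cases.

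The likeliest explanation is therefore that each small scaffold belongs inside the large scaffold's gap, and that the two models were fragments of one gene. Represent it as an insertion, ordered as the left part of the large scaffold, the small scaffold oriented by the cDNAs, and then the right part. Retain runs of Ns at unresolved junctions, and check that the insert is broadly compatible with the estimated gap size, since cDNAs do not measure intron length. Release one merged model with both old identifiers cross-referenced, record the supporting clones and coordinate changes in the assembly records, and retire the standalone small scaffold.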